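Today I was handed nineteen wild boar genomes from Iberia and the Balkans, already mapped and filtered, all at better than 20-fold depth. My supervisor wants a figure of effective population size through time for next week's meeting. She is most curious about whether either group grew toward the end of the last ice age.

I could split PSMC's first interval everywhere to prevent false recent peaks, but that can plant one in a boar that had none. So I need three runs apiece: unsplit `"4+25*2+4+6"`, then `"2+2+25*2+4+6"` and `"1+1+1+1+25*2+4+6"`. The last two agreeing would not clear them. I'll superimpose each boar's curves and pick, for that boar alone, the one where a solitary interval protrudes least, leaving sustained rises unpenalized. Our hopes about growth mustn't influence me. I'll label every curve with its pattern and, since tidier isn't necessarily truer, see whether SMC++ agrees.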